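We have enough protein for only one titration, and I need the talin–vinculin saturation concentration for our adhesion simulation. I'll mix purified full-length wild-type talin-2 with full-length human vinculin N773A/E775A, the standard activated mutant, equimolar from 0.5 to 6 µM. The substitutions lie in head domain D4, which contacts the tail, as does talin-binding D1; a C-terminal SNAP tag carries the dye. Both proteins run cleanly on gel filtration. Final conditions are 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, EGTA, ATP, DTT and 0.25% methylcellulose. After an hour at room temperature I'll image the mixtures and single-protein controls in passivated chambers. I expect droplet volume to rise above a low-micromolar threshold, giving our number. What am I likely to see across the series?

For this titration to yield a saturation concentration, the proteins must be intact, the solution must favour association, and talin and vinculin must bind at enough sites to form a network. Clean gel filtration supports the first requirement, although it says nothing about whether binding sites are exposed. Low salt and methylcellulose should help with the second. Passivation limits surface losses, and the single-protein controls would reveal either protein condensing alone.

The third requirement rests on the description of the mutant as activated. Vinculin's tail is held by at least two head contacts, and N773A/E775A weakens the one with D4. The contact with D1, which competes with talin binding, is unaltered. Because the tail is tethered to the head, its high local concentration can keep that remaining contact largely closed. The mutant should be easier to open, but it need not be open. The SNAP tag might loosen the tail further, but that cannot be relied upon.

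Could talin finish the job? An exposed vinculin-binding helix might, but full-length wild-type talin is itself autoinhibited, with most of those helices buried in rod bundles. Low salt is expected to favour its compact form, and the mixture contains no activating membrane or actomyosin force. Methylcellulose can strengthen existing associations, but is unlikely to unfold the bundles. An hour may allow some complexes to form, yet droplets require each talin to make several connections.

I therefore expect mostly diffuse fluorescence from 0.5 to 6 µM, with few or no droplets and no clear threshold. Partial opening could still produce condensation at the top of the range, so this is not certain. However, a blank series would show only that these constructs do not condense up to 6 µM under these conditions. It would supply no value for the activated proteins in an adhesion.

I would not commit the whole stock to the series. Prepare only the 6 µM mixture and its single-protein controls first, and continue to lower concentrations only if the mixture alone forms round, fusing droplets. If it stays diffuse, as I expect, save the remaining talin for a vinculin whose D1–tail contact is also disrupted, and leave the simulation's threshold as an unmeasured parameter.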